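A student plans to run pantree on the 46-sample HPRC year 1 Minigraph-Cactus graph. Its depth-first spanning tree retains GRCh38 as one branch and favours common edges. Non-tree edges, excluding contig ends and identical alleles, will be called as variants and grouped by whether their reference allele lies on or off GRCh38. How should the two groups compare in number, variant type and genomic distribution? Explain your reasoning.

Let's draw GRCh38 as the trunk of the tree, with side branches for sequence it lacks. Each retained non-tree edge is one variant, and its reference allele is the corresponding path through the tree. To get a variant off GRCh38, we generally need haplotypes that carry extra or divergent sequence and also differ from each other within it, such as a SNP inside an insertion.

That limits the numbers. Nearly all the well-aligned sequence in each haplotype corresponds to GRCh38, giving us about three billion bases in which to find variation. The side branches hold far less sequence, often with few carriers. However, they are rich in mutable repeats, so they can contribute more variants than their length suggests.

Could the off-reference group mostly be alignment artefacts? Repeats can be aligned in several ways, and collapsed paralogues can resemble alleles, so another build would change some calls. But overturning the broad pattern would require most of these differences to be spurious. The assemblies are accurate, much of the unalignable satellite sequence is clipped, and inserted sequence accumulates real mutations. We should expect uncertainty in individual repeat calls and exact counts, with the overall comparison holding.

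So we expect on-GRCh38 variants to dominate, with roughly tens of millions against a few million off it, or on the order of a tenth of the total. SNPs should be the largest class in both groups, followed by small indels, with larger events a minority, although repeat-associated and complex changes may take a greater share off GRCh38. The sharpest contrast should be location. On-reference variants will spread along the chromosomes, while off-reference variants will cluster in segmental duplications, tandem repeats, subtelomeric and retained pericentromeric sequence, and structurally diverse loci such as HLA.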